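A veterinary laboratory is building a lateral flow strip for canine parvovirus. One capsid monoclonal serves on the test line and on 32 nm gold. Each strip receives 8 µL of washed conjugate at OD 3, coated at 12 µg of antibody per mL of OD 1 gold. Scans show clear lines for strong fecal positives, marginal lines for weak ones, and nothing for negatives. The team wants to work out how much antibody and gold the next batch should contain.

Follow a virion along the strip. It meets conjugate first, collects it throughout migration, and then has a brief chance to bind the line. Roughly,

signal ∝ virions arriving × gold per virion × probability of capture.

Let f be the fraction of its n epitopes that detector occupies or obstructs. Labeling tends to increase with f, but capture by the same antibody depends on the n(1 − f) sites still exposed. With almost no detector, captured virions are invisible. With nearly complete coverage, labeled virions flow past. The product can therefore peak in between. Washing removes only free antibody, and a large n does not guarantee exposed sites.

Coverage depends on the supply:

nominal antibody per strip = loading × OD × volume in mL.

Here that is 12 × 3 × 0.008, or about 0.29 µg. Raising either loading or OD could push past the peak, particularly when virions are scarce. Loading also affects stability, while OD sets particle number and affects background, so equal antibody totals need not perform equally. The search must cover both factors.

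1. Titrate antibody onto OD 1 gold and add salt. The lowest amount keeping A540/A620 near its unaggregated value, about 3, is the minimum stabilizing loading.
2. Make blocked, washed conjugates at 0.5, 1, 1.5 and 2 times this minimum, and inspect their spectra for aggregation.
3. Apply 8 µL of each at OD 0.5, 1, 2, 4, 6 and 8. Ensure the loadings extend to either side of 12 µg/mL.
4. Measure line and background in at least duplicate, including weak fecal positives and negatives.
5. Select the strongest stable condition with clean negatives, widening the grid if it lies on a boundary.
6. Compare old and new detection limits by replicated serial dilution.

This argument cannot locate the peak, and masking is an inference from limited evidence. Findings vary among labs: some strips favor OD 0.5, and others gain until background stops them at OD 4–6. Only the measured grid settles this strip's behavior.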